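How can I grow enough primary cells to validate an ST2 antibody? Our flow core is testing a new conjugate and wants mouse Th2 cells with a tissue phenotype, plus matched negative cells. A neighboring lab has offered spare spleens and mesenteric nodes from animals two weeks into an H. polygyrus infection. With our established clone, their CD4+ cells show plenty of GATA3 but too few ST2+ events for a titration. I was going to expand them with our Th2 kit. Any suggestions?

Your donors are two weeks into a worm infection, so their Th2 cells come already primed. That makes the kit a poor choice. Its anti-CD3/CD28 step suppresses the very population you want, and spiking in IL-33 still leaves you behind on both ST2+ percentage and cell count. Drop the activation step, along with the unnecessary IL-4 and anti-IFN-γ. Don't substitute parasite antigen, which also produces ST2-negative cells.

1. Purify bulk CD4+ cells and keep the ST2-negative ones, as many will convert.
2. Suspend them at 500,000/mL in RPMI 1640 containing 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Ordinary RPMI has the arginine they need, around 1.1 mM. Keep rapamycin and polyamine synthesis inhibitors away.
3. Dispense 1.2 mL per well into an uncoated 12-well plate, and immediately add 25 ng/mL mouse IL-33 and 100 U/mL human IL-2.
4. For a bigger batch, also add 25 ng/mL TSLP and 25 ng/mL IL-25. One without the other is wasted, and this version is less well described.
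5. Set aside comparison wells with just IL-2 and with anti-CD3/CD28.
6. Wait five days while ST2 builds up. Expect it on a little over half of the IL-4-expressing cells. Using your established clone, pick the condition with the most GATA3+ST2+FOXP3− cells per well. Excluding FOXP3 matters because Tregs can carry ST2 too.
7. Verify the phenotype by looking for higher CCR8, some KLRG1 and amphiregulin in most IL-4 expressers after PMA/ionomycin. Amphiregulin in the supernatant is more telling, as IL-2-only wells release virtually none.

You will get a mixture, which conveniently includes your negatives. For unfixed samples, gate on the TSLP receptor instead of GATA3, and enrich first if anyone borrows cells for bulk metabolic work.

Don't switch to uninfected donors later, because they barely respond and kit polarization won't replace infection. Other worms would need their own pilot with the same controls. Also, label these cells tissue-resident-like, since they have less CCR8 than tissue Th2 cells and have not been shown to take up residence.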